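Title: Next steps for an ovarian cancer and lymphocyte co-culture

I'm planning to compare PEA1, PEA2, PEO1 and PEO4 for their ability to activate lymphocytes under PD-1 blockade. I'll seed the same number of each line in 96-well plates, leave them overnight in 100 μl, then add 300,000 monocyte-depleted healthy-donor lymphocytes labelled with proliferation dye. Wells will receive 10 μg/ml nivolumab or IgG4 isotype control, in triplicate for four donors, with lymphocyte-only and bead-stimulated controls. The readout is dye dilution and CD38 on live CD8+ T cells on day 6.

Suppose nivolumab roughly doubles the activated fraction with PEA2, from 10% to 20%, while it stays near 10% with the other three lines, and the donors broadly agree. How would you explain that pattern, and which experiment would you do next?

These lines form two patient-matched pairs, PEA1/PEA2 and PEO1/PEO4, and healthy-donor T cells will mainly be recognising their foreign HLA. Differences in mismatch could make one line look special, but PEA1 and PEA2 share an inherited HLA type, and four donors agree. A lucky donor pairing is therefore an unlikely explanation.

I would read the pattern as PEA2 supplying a stimulus that PD-1 signalling holds in check. Most likely it expresses more PD-L1 or PD-L2, constitutively or in response to interferon-γ, while presenting antigen well. The other lines probably either engage PD-1 less or provide too little stimulation for blockade to add much.

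Next, stain all four lines for PD-L1, PD-L2 and HLA class I, with and without 24–48 hours of interferon-γ. Then knock out the leading ligand in PEA2 and repeat the co-culture with the same donors, alongside control-edited cells and PEA1. If that ligand is responsible, activation should rise towards 20% in the isotype wells, and nivolumab should add little more.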